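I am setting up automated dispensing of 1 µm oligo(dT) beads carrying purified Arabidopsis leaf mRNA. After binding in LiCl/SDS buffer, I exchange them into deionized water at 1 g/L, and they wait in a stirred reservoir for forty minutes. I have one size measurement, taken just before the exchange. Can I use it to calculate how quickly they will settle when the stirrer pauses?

You need the size in the reservoir, because the exchange may change it. Loaded beads stay close to 1.1 µm in high-salt SDS buffer, but in water they can roughly triple in diameter within minutes at your concentration. Stirring does not prevent this, and charge screening would lead you to expect the opposite. Clusters settle faster, so your calculation could allow too long a pause.

1. Prepare loaded beads in both water and binding buffer at your highest working concentration.
2. Probe-sonicate each suspension. One minute at about 50 kW/m³ is a starting point for 0.4 L, and other volumes need checking.
3. Size both immediately and at five-minute intervals through the forty-minute wait, confirming by microscopy.
4. If size grows in water, hold the beads in binding buffer and exchange just before use, or measure settling directly on the aged suspension.
5. Verify binding capacity and RNA integrity after sonication.

Evidence for this behaviour covers only one bead type, so let your time course decide. Test any dilute replacement buffer too, since it may act like water.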